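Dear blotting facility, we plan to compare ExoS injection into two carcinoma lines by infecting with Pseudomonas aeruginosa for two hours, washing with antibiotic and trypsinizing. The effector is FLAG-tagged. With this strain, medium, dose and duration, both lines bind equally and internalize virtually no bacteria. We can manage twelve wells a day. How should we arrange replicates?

Before allocating wells, we should ask whether everything left after your treatment deserves one label. Such totals run high when something else is retained, as when a calcium precipitate from seaweed is weighed as alginate despite containing other solids. In your kind of assay, trypsin spares effector from engulfed bacteria, so a line with greater uptake may look better injected even when binding matches.

That requires an appreciable internal population, and your conditions produce virtually none. The protected band is therefore a reasonable measure of injection, and ordinary replication will do. Infect both lines side by side on at least three separate days, using fresh cultures and duplicate wells. Run each day's samples on one gel, keep exposures unsaturated and normalize to a host loading control. Average the duplicates, and analyse one between-line ratio per day.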